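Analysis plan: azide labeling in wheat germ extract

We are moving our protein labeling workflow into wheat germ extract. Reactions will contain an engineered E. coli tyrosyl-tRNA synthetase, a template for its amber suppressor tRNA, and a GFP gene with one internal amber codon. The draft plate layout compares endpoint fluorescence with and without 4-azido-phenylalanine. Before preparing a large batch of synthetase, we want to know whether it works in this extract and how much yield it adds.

The primary comparison will be the complete reaction against one lacking only the synthetase. In tobacco BY-2 lysate, this analogue and tRNA support suppression with no engineered enzyme, apparently because host synthetases charge the tRNA. That signal also needs the analogue, so the draft layout could approve a dead preparation. The evidence is limited to fluorescence in BY-2, with no host enzyme identified, and our own controls must establish whether wheat germ behaves similarly.

1. We will prepare replicate complete reactions (C), reactions with storage buffer replacing synthetase (H), analogue-free reactions, template-free blanks, and references expressing GFP without the amber codon (R). Starting conditions, borrowed from BY-2, will be 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM synthetase.

2. We will add the enzyme as purified protein. Extract that is still expressing it can cost nearly all the reporter yield, probably by competing for expression machinery.

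3. After subtracting the blank from every reading, we will report total suppression as C/R, host-only suppression as H/R, and the gain from enzyme as (C − H)/R. Because the routes share tRNA and ribosomes, the gain represents neither a catalytic rate nor the share of product our enzyme charged.

4. We will call the enzyme active only if C reproducibly exceeds H. Equal signals or a flat titration could mean either inactivity or masking by the host. If both signals approach R, we will reduce analogue or tRNA template and titrate again from zero enzyme.

5. We will cross-check with O-propargyl-tyrosine, provided our variant accepts it, giving it separate analogue-free and synthetase-free wells.

6. We will confirm incorporation by click labeling or mass spectrometry, neither of which identifies the charging enzyme.

If H is at background, the draft layout will suffice until the analogue, tRNA or extract changes.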